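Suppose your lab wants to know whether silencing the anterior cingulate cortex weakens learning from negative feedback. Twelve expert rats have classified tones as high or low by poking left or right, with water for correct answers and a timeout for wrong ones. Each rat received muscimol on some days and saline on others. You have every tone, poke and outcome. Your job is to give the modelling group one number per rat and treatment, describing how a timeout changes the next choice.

Before handing over that number, ask which trials supply the timeouts. Experts seldom fail, so spells of ignoring the tone and poking one side contribute heavily. Pooling can turn switching into apparent repetition, and a drug that merely lengthened those spells would seem to alter learning.

Regress choice on tone, session bias, and seven lags each of rewarded and unrewarded choices, signed by side. Flat, positive error weights warn of contamination, as does repetition that climbs over consecutive errors.

Base the treatment comparison on a GLM-HMM, a hidden Markov model with a logistic choice rule per state. Give it tone and bias inputs, and choose among one to four states on held-out sessions. Take trials with posterior probability above 0.8 for a steep, accurate state, and refit with the original lags.

Send the modellers the engaged lag-one error weight, with its uncertainty and the time spent disengaged under each treatment. Selection can itself create switching, so first check those weights against simulated rats that change state but have no history effects.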